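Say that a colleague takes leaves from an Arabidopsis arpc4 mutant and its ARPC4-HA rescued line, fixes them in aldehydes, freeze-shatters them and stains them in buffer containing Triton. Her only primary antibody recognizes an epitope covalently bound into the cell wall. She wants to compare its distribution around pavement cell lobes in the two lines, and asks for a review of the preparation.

An immunofluorescence image records whatever antigen remains accessible after the washes. That becomes a problem when the target is tagged ARP2/3, which you should expect to leave pavement cells in detergent, despite its Triton resistance in microsomes, unless they first get 20 minutes in 400 µM of the crosslinker MBS. Her antibody, however, detects something covalently attached to the wall. Losing protein from inside the fixed cells cannot change that pattern. The preparation suits her question, and she should compare the two lines as planned.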